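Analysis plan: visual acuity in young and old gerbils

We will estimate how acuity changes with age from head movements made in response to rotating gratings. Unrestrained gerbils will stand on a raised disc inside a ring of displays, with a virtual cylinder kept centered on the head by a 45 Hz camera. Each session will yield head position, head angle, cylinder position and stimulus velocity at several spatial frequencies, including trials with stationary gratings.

Before collecting comparison data, we will deliberately slow the cylinder's recentering. Fast corrections magnify stripes on one side and may be perceived as looming. A startled animal then displaces the cylinder again, sustaining agitation that could lower its apparent acuity. Support for this is informal and comes from mice, so we will check it in gerbils.

The center will initially be the mean of the last 30 head positions, spanning about 0.7 seconds. In live pilot sessions, we will search the logs for alternating cylinder shifts and head jerks, and widen the window until none remain. Replayed video cannot respond and will not be used for tuning. The window will then be locked for both ages and rechecked after any software, frame rate or latency change. We will report its cost in spatial frequency as head-to-center offset divided by screen distance.

Rotation and scored head angles will bypass the filter. The response will be the fraction of frames with head velocity within 9°/s of the 12°/s stimulus, provisional values borrowed from mice. We will subtract chance, scored from stationary trials against the same velocity trace. Acuity will be the half-maximum of a logistic fitted to the curve's falling side.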